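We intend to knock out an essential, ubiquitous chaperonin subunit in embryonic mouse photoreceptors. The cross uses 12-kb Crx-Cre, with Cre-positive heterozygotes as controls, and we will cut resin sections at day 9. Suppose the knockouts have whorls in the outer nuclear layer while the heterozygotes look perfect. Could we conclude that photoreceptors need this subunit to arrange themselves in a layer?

Your claim about which cells are responsible rests on a single identifier. Those are often shared more widely than their first description suggests, so one population gets credit for another's doings. Standard seven-gene typing, for example, can mistake a mouse's own staphylococci for the strain an experimenter gave it.

Your driver also deletes in the retinal pigment epithelium (RPE) and parts of the brain, so you could be giving photoreceptors a role that belongs elsewhere. Healthy heterozygotes don't help, because their remaining copy protects those tissues too.

You would need to repeat the deletion with the 219-kb BAC-Crx-Cre. For the two cytosolic HSP90s, that line preserves layering and growth while still blocking outer segments, whereas yours causes whorls and systemic disease. RPE loss is a plausible explanation for the whorls, though untested alone, and your gene may differ. Confirm with tdTomato that the BAC line spares the RPE, stain sections for subunit loss, and make the layering claim only if the whorls remain at day 9.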